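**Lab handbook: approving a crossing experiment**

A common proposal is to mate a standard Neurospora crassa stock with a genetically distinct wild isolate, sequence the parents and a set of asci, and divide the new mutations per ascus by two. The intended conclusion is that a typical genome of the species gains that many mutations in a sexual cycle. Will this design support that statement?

Establish that each parent performs repeat-induced point mutation (RIP) before agreeing to divide by two. The average supports the claim only when both are proficient.

1. **Look up both strains.** Two proven parents need no further test. FGSC2225 (Mauriceville) gains about 5 point mutations per cycle even with a proficient mate, against a proficient average of about 135, so including it roughly halves the estimate. Other wild isolates need their own evidence.
2. **Sort mutations by parental genome.** Heavily mutated progeny can owe nearly all their changes to one parent.
3. **Seek clustered C-to-T or G-to-A changes in well-covered repeats.** Totals alone mislead, because proficient strains differ widely and poor mapping can hide mutations.
4. **Record the outcome in the strain list.** Duplications meant for RIP should be built in proven backgrounds, as they may escape mutation in deficient ones.
5. **Choose the calculation.** Average two proficient parents. If one contributes almost no RIP over many asci, it would dilute the typical rate, so report it separately and give the other's full count per ascus.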